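Dear student,

Tobacco relatives given beet pigment genes, but no sugar-attaching enzyme, make a violet compound with the mass and color of beet's betanin. It is mainly an isomer, gomphrenin I, probably because a leaf enzyme puts the glucose elsewhere. Chromatography against both standards tells them apart. A measurement can match your prediction perfectly when an unplanned route yields something with the same value. I thought of this over your plan.

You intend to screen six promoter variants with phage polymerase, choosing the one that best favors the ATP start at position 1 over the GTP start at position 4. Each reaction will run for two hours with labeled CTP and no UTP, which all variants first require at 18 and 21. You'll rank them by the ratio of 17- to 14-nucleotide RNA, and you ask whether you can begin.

Length is to your RNA what mass is to that pigment, and your unplanned route is a leaky stop. A polymerase starting at 4 can pass 18, through misincorporation or a trace of UTP, and halt at 21. Its product has 17 nucleotides. You would overrate upstream initiation, and might pick a winner that never starts there.

The pigments yield to a better separation, but measuring length more finely won't help you. The longer band remains an upper bound until you identify its first nucleotide. Before beginning, add a matched reaction for each variant with γ-32P GTP as the only label. Leave out phosphatase and include inactive enzyme as a control. Use the long-to-short ratio in those lanes to subtract read-through, accounting for labeled phosphates per RNA, and rank the variants on what remains.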